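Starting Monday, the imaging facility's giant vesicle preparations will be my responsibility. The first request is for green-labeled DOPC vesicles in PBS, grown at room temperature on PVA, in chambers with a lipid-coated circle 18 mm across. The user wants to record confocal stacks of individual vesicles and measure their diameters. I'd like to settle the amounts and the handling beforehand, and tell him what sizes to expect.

PBS has physiological salt, so I should expect the film to be covered in hemispheres pressed together and still joined to the surface. The separate spheres that a tap sets free belong to low-salt Tris. Tapping this film would fill his stacks with dense bunches, and even seconds of bath sonication would leave more damaged membranes.

The essential move is to pipette 200 µl of the buffer gently up and down, with the tip a little above the film. That releases vesicles singly.

It goes with a light load of about 1.3 µg/cm². An 18 mm circle has an area of about 2.5 cm², so I need roughly 3.3 µl of a 1 mg/ml stock. I'll spread it uniformly by microsyringe, because drops and stripes give fewer detached vesicles. Vacuum drying takes at least two hours, and swelling in 1 ml takes about one more.

I'll tell him to expect diameters of around 10–100 µm. On the day, I'll harvest by pipette and deliver the vesicles, using a cut tip, into a dish coated with 3 mg/ml beta-casein.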